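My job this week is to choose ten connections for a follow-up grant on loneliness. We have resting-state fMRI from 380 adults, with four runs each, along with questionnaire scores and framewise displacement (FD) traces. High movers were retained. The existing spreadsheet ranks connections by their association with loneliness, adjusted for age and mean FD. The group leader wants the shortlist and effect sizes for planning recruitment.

The shortlist inherits any bias in that ranking. Lonelier people might move in rarer, sharper bursts while having the same mean FD, so I need to describe their whole traces first.

For each run, I'll calculate FD's mean, median, standard deviation, skewness and log maximum, plus gamma shape and log scale. A maximal overlap wavelet transform gives me the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. MATLAB's wfbmesti adds three Hurst estimates of persistence.

I'll average over runs, standardize across people, and take about five principal components. After regressing those from connectivity, I'll test whether the twelve features still predict the residuals, using partial least squares with permutations, and add components until they don't. I should also check split-half loadings and test loneliness against the components and features.

Then I'll rerank with age and the components as covariates, and send both sets of effect sizes. I can't predict which way they'll shift. Adjustment may remove real loneliness variance, and surviving connections could still reflect breathing.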